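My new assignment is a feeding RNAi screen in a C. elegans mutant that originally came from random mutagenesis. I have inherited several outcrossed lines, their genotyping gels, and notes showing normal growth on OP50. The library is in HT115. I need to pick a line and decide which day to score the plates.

Before choosing, I will grow every line beside an independent allele and wild type on pure empty-vector HT115, with siblings on OP50. A background mutation can survive outcrossing, look harmless on OP50, and severely slow growth on HT115 without any knockdown. I must start from bleached eggs, since even 1% OP50 can disguise it. I will time growth to mid-L4, allowing five days or more, and keep a line that matches the independent allele. If all lag behind it, I can use that allele instead. The scoring day comes last.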